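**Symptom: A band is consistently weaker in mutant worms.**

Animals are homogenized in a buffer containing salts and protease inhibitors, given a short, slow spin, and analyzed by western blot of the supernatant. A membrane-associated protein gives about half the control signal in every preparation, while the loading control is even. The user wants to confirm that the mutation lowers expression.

The buffer lacks detergent, which makes that spin a fractionation. Even 1,000 rpm can sediment much of a membrane-bound protein, and a difference between genotypes can mimic a twofold loss despite even loading.

Boil intact worms in SDS sample buffer and blot them uncleared to establish abundance. Also repeat the original preparation, bring each pellet to its supernatant's volume, and run equal volumes. Compare P/(P + S) between strains, where P and S are the pellet and supernatant signals. Greater pelleting without a lower total indicates redistribution. Report reduced expression only if the total falls.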